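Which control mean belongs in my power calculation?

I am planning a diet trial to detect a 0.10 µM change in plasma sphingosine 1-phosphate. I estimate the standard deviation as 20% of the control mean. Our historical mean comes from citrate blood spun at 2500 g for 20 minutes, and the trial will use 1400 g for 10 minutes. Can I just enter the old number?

Check platelet counts under both protocols first. Your shorter spin can strip out the large platelet share of S1P, but labs differ in achieving this, for unclear reasons.

If counts confirm clearance, expect a slightly lower mean, tentatively 0.9 times the old one. Prolonged hard spinning can nudge S1P upward, perhaps from squashed erythrocytes.

Experience elsewhere is mixed, so don't shrink enrollment on that guess. Spin fresh paired aliquots both ways, multiply your historical mean by exp(mean(ln(short/long))), and take 20% of that as your standard deviation.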